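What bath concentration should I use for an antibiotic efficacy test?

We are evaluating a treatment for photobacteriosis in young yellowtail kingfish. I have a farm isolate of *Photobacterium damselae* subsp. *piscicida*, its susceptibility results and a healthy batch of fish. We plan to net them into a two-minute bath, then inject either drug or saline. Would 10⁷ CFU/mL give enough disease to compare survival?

Probably not. Intact kingfish mostly survive such short exposures, with little relation to concentration, apparently because the bacterium needs an entry site. Get wounding approved, then make a single 1–2 mm tail cut on each anesthetized fish right before its bath. Expect mortality to climb with dose, but verify this across 10⁴–10⁷ CFU/mL, as the method has had little testing. Pick whichever concentration kills 60–80% of untreated fish. You can house marked treatment groups together, since uninjured fish rarely acquire infection from neighbors. Add cut, sham-bathed fish to see whether wounded ones do.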